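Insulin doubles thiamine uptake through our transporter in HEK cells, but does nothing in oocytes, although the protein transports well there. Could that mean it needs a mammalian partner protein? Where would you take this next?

It could, but weak insulin signalling in the oocytes is likelier. They rely mainly on endogenous IGF-1 receptors, and responsiveness varies with the buffer, the frog and collagenase treatment. I'd work in this order.

1. Check the buffer and the signal. Even ND96's 2 mM K⁺ can mask an insulin response, so replace its KCl with NaCl for both treatment and uptake. Run your usual buffer alongside, each with untreated and water-injected controls, since basal transport may shift. Give 1 µM insulin or 100 nM IGF-1 for 30 minutes, then measure uptake and blot for phospho-Akt alongside stimulated HEK lysate. If the signal stays weak, coinject about 5 ng of human insulin receptor cRNA and retest with 100 nM insulin after two to three days.

2. If Akt responds but uptake doesn't, inject five- to tenfold less transporter cRNA and confirm linear uptake. Heavy expression can swamp regulated trafficking.

3. Establish the mechanism in HEK cells using surface biotinylation and 100 nM wortmannin. An effect within minutes suggests trafficking or phosphorylation. If it takes hours, check mRNA and total protein, because injected cRNA won't reproduce transcriptional regulation.

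4. If signalling works and neither K⁺ removal nor low expression helps, pursue the partner. Coexpress candidates suggested by the HEK results, such as SGK1 or a PDZ scaffold if the transporter has a binding motif. Without a candidate, use immunoprecipitation and mass spectrometry from HEK cells.

The convincing result would be a protein whose knockdown removes the response in HEK cells and whose coexpression confers it on oocytes.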